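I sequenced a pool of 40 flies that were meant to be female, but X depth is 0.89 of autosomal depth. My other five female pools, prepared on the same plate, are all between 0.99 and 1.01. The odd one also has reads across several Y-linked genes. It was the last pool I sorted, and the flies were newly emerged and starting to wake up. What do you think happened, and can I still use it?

Some males almost certainly got into the pool. Each has one X, so the expected ratio is 1 minus half the male fraction, and 0.89 implies about nine males in 40. The Y reads agree, and pale, newly emerged flies are easy to missort.

To confirm, compare normalised depth over unique Y sequence with a known male sample, expecting roughly a fifth as much.

You can still use it for autosomal allele frequencies if the males came from the same population. For the X, count about 71 chromosomes rather than 80, and check that your conclusions hold without this pool.

If you're comparing sexes or studying a female trait, replace it. Sort small batches kept fully anaesthetised and, assuming these are melanogaster, look for sex combs rather than pigmentation.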